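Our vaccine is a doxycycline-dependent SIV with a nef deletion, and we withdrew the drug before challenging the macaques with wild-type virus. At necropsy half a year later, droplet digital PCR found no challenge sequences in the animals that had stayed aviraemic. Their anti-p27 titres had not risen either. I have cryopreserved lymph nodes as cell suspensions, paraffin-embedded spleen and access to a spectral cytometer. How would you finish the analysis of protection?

A quick verdict of complete protection would count any animal that contained an infection as never infected. Digital PCR measures only nucleic acid remaining in the sample, and a contained infection need not boost antibodies. Your drug switch changes neither fact.

Ask instead whether the animals ever made wild-type Nef. After confirming that the vaccine's deletion is intact, expose node cells to Nef peptides exclusive to the challenge strain at 5 µg/ml for about 14 hours, with costimulation and secretion blocked. Measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 cells, and deduct unstimulated values. Use 0.01% as a provisional threshold, increasing it for sparse events or higher control responses. In parallel, score coded spleen sections stained specifically for wild-type Nef, watching for diffuse signal with rare foci.

Give animals with only reproducible traces their own category, probable controlled or cleared infection, between the viraemic and fully negative groups. Support for these markers is slim, so measure their background in vaccinated, unchallenged animals. Positives do not show continuing replication, nor do negatives establish sterilising immunity.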